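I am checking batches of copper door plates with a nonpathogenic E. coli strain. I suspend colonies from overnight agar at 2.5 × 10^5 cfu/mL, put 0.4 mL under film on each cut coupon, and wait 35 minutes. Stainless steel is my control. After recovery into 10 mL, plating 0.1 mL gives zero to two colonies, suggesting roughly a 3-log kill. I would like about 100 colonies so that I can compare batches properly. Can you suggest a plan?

Aim for 2.5 × 10^7 cfu/mL, and keep your growth method and your 35 minutes. Those two conditions affect the kill much more than cell numbers do.

First, collect the additional cells from agar, using 1/500 nutrient broth for every suspension. A flask would be convenient, but cells grown in liquid die less readily on copper and would make your door plates look worse.

Second, express each result as R = log10(steel count / copper count), giving the steel the same incubation.

Third, predict survivors by multiplying density, film volume and 10^(−R). You get 2.5 × 10^7 × 0.4 × 0.001 = 10,000, and plating one hundredth gives your 100 colonies. Calculating how much copper the cells could bind may suggest that heavy inocula will escape killing. That treats the metal as a fixed dose, whereas R generally appears steady from about 10^5 to 10^9 cfu/mL.

Fourth, confirm this on your bench. The supporting data are few, other laboratories have had mixed outcomes, and a modest effect remains possible. Prepare at least three independent cultures and expose each at 2.5 × 10^6, 2.5 × 10^7 and 2.5 × 10^8 cfu/mL in parallel, plating more of the sparse samples. Regress R on log10 density and see whether the slope's confidence interval excludes a shift that would alter a batch decision. Record survivor-free coupons as lower bounds. Leave out your old results, because R can wander by roughly a log between runs.

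Fifth, if you want a stronger or weaker kill, sample several contact times with your cells on fresh, identically cleaned coupons.

Sixth, try full-strength nutrient broth for recovery. A small inoculum should survive equally well in saline, unused broth and broth previously incubated with copper.

Describe the test as modified because of its higher inoculum, and reassess it before changing organism or moving to dry deposits, copper solutions or coated products.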